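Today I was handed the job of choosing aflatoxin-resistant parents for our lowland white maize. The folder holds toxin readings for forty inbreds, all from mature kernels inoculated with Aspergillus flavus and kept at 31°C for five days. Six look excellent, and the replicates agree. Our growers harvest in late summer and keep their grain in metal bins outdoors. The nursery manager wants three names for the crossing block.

I should retest all six at 31°C and 35°C side by side, with resistant and susceptible checks, before naming any. Those bins will get hot, so I'll adjust the upper setting to their temperature records. Heat can weaken a kernel's defences while barely slowing toxin production, leaving an excellent line as contaminated as a susceptible one. Nothing in this folder could reveal that. The evidence is too thin to predict which lines will fail, so I'll take each line's higher mean toxin level and favour the lowest. If all six fail, I need other germplasm.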